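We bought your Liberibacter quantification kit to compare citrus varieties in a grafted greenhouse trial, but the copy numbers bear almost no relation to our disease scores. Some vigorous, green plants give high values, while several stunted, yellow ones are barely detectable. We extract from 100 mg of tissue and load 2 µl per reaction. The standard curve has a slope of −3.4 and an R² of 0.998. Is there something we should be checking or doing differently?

Your standard curve is fine, at about 97% efficiency, and the mismatch may well be real. Liberibacter titre often tracks symptoms poorly across varieties, because tolerant plants stay vigorous while carrying plenty of bacteria. The yellow, barely positive plants are the main ones to investigate.

I'd look at sampling first. The bacteria are patchy and confined to phloem, and badly declining shoots or very young leaves can give low readings. Collect six to eight mature leaves from around each plant, including blotchy mottled ones where present, and take your 100 mg from the pooled, chopped midribs and petioles. Test fibrous roots too, since they can be positive when the canopy isn't, and an infected rootstock can stunt even a resistant scion.

Next, check inhibition and DNA recovery, which a curve made from clean standards doesn't assess. Diseased leaves accumulate starch and phenolics, and varieties extract differently. The quickest test is to rerun a few suspect extracts neat and diluted tenfold. The dilution should come up about 3.4 cycles later, and a much smaller shift means inhibition. For nearly undetectable samples, spike in a known amount of standard and compare it with the same spike in water. If it is delayed by more than about a cycle, clean up the DNA or extract again from 50 mg. Also run a plant reference such as COX to reveal poor extractions, and compare varieties per nanogram of DNA or against a single-copy plant gene, since equal tissue weights don't give equal yields.

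If those plants still read low in both leaves and roots, something else may be stunting them. Inspect the unions for incompatibility and the roots for rot, then check pH, zinc and iron, and test for tristeza, which can travel with graft inoculum. Similar yellowing in uninoculated plants of the same combination would point to the graft or growing conditions.

For the variety comparison, sample every two to three months and report titre separately from symptoms and growth relative to healthy controls. Good growth with high leaf titre suggests tolerance, while persistently low leaf titre despite confirmed inoculation suggests resistance. If your high values came from bark or twigs, test leaves before classifying those plants. Resistant Australian lime types can have positive stems but negative leaves, probably because bacteria or their DNA move up from an infected rootstock.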